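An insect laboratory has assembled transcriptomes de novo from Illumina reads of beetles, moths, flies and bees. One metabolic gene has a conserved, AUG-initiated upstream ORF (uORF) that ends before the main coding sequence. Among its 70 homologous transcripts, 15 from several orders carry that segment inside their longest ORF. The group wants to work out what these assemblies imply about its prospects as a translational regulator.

The first instinct is to dismiss the segment as a misannotated N-terminus. Consider, though, how the transcripts arise.

A true N-terminal segment should usually lie within the main ORF. A regulator should usually lie apart, but alternative splicing can remove its stop and fuse it in any lineage. Both explanations therefore predict taxonomically scattered fusions, and their proportion is more informative.

Count F transcripts whose uORF match lies within the largest ORF, in any frame, and S others. Provided F + S is at least ten, calculate R = F / (F + S). Here R = 15/70, or about 0.21.

Theory supplies no threshold, so known regulators must. In plants, these can reach roughly a quarter, and setting aside R of 0.3 or more retains them. Evidence near that boundary comes from one family. For insects, score established regulators in these same assemblies and choose a cutoff that keeps them.

If 0.21 falls just below it, the candidate remains unresolved and merits a comparison of native and frameshifted leader reporters.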